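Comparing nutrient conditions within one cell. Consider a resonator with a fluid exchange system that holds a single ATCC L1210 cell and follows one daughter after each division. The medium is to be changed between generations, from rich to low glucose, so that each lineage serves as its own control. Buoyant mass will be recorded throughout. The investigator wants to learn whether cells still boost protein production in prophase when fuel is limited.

The early mitotic rise in mass accumulation should be expected in both media, since this stock shows it across nutrient conditions. Its persistence does not demonstrate a protected burst of protein production, because swelling contributes to the rise. Pairing generations controls for differences between lineages, but every generation still swells at mitosis.

The design therefore needs divisions recorded with swelling inhibited in each medium. Supply 10 µM EIPA from 1–4 hours before mitosis until the recording ends, weighing about once a minute. Confirm by density or volume that swelling is suppressed, check that G2 growth is preserved, and time entry with a swelling-independent marker. In matching cultures, apply 10-minute O-propargyl-puromycin pulses and express prophase signal relative to G2, checking in each medium that EIPA leaves translation unchanged.

Report the two measurements separately, as even the inhibited mass rate could understate biosynthesis. If prophase labelling exceeds G2 labelling in low glucose, conclude that the boost survives fuel limitation. If it does not, conclude that the boost is lost, whatever the mass trace shows.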